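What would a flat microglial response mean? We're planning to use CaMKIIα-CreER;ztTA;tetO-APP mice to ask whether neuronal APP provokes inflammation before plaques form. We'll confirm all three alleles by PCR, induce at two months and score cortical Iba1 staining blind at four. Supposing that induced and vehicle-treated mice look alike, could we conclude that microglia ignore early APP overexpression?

Best answer: You would be inferring that a treatment was delivered from the presence of its machinery. Where delivery takes several dependent steps, parts that work in other combinations can together produce nothing, and a missing stimulus looks just like a missing response.

PCR shows that driver, converter and responder were inherited. It leaves open whether the microglia ever met extra APP, so you could publish a false negative.

The risk is real with ztTA. Although strong with a reporter, it can leave tetO-APP undetectable in cortex under neuronal CreER. The evidence is narrow and there is no known explanation, but your null would be uninterpretable.

Start instead with ROSA-LNL-tTA, which gives two to three times endogenous APP. Whichever you use, first blot about four induced triples two weeks after tamoxifen, beside untreated triples and nontransgenics. Use 6E10 and a known positive lysate for presence, and Y188 for amount.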